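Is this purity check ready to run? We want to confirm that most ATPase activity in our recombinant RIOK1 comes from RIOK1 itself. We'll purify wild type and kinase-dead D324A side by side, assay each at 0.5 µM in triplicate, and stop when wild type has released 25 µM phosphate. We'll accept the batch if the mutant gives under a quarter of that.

Using a point mutant as a blank always makes me ask what it can still do, because a remnant can dominate a sensitive readout. D324A apparently splits one ATP and keeps the products. In ribosome maturation, where one event per particle may suffice, that undermines any claim that rescue makes catalysis dispensable.

Your question, though, concerns phosphate released over fifty turnovers. One retained turnover adds nothing to that signal, and even if all its phosphate escaped during quenching, it would contribute only 0.5 µM, or 2%. Nor could it make a contaminant's activity fall when RIOK1 is mutated. Go ahead, subtracting your usual no-enzyme blank: a pass is informative, although a failure could reflect residual repeated turnover by the mutant rather than contamination.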